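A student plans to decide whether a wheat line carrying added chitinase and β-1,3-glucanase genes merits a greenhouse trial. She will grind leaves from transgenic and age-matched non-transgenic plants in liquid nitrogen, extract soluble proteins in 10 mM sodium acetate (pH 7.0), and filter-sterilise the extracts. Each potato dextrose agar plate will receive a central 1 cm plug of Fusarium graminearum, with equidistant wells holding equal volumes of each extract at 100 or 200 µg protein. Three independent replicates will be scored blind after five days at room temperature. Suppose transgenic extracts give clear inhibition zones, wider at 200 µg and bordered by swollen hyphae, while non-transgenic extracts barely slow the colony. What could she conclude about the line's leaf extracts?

I start by remembering that agar diffusion assays were built around small, stable antibiotics. They rely on the active substance moving through agar and surviving until the organism meets it. Do these enzymes qualify? At roughly 30 kDa they diffuse more slowly, but should still travel several millimetres over a few days, and plant chitinases and glucanases are generally robust. Poor diffusion or decay could have made a negative result misleading, but neither would create clear zones.

I also notice that acetate hardly buffers at pH 7. Could an acidity difference mimic inhibition? It would have to be large and persist for days against a fungus that tolerates a broad pH range. That is implausible for small volumes of matched leaf extracts, and the mildly acidic agar should suit these enzymes.

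Then there is the crudeness of the material, which contains phenolics and native defence proteins. The non-transgenic extract carries that background and barely slows growth. Transformation could have raised native defences, so I can't assign all the activity to the added enzymes, although swollen hyphae are just what I would expect from weakening a wall made of chitin and glucan.

I think she can conclude that this line's leaf extracts inhibit F. graminearum in vitro, more strongly at the higher dose and well beyond non-transgenic extracts, in a manner consistent with the added wall-degrading enzymes. That justifies the greenhouse trial, which will show whether the protection extends to infected wheat heads.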